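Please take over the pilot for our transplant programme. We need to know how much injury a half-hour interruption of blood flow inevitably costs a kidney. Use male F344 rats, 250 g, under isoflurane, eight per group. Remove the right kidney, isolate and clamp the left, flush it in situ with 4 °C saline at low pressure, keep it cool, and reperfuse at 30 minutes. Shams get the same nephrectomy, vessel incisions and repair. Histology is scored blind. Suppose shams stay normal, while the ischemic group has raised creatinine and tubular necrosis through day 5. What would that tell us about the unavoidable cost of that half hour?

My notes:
The word I have to answer to is "inevitably", so I need to list what this kidney experiences that a sham kidney does not. It loses its circulation, but it also has its blood replaced with saline, is chilled, and is rewarmed. Any of those could contribute to the necrosis.

Could the surgery explain it? Shams have the same nephrectomy, incisions and repair, so their normal results would largely clear those. Losing the right kidney makes creatinine a sensitive readout without itself killing tubules. Could the flush escape into the rat and chill or overload it? With the vein clamped and vented through the incision, it should drain out, and low pressure makes mechanical damage less likely too.

What stays behind bothers me more. For half an hour the vessels hold plain saline, with no buffer and no impermeant solute. Cold slows the sodium pump, so sodium and chloride enter cells and water follows. Swollen tubules and endothelium can then squeeze the medullary capillaries, leaving patches underperfused after the clamp comes off. Preservation solutions are formulated to prevent exactly this, and kidneys stored in them tolerate hours of cold. Necrosis through day 5 after only thirty cooled minutes would therefore make me suspect our handling. Shams never receive the saline, and blind scoring cannot separate causes that always occur together.

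I would read the result as the cost of this particular saline flush, cooling and reperfusion procedure. It puts a ceiling on the unavoidable injury in these rats, while the true minimum could be close to zero. I am confident of that limit on interpretation, though saline as the culprit is only my leading suspicion, and labs disagree on whether a brief cold saline exposure does this much damage. Before running the pilot I will add one group flushed with a cold preservation solution such as HTK, with identical timing, pressure and venting. Whatever injury disappears in that group was avoidable, and whatever remains gives us a tighter ceiling to report to the programme.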